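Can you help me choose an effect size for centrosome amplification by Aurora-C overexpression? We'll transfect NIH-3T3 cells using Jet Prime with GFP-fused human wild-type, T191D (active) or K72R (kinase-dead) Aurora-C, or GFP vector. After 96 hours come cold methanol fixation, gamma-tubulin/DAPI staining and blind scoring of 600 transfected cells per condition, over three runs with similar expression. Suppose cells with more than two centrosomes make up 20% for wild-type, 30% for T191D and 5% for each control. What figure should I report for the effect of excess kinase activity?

I need a comparison in which kinase activity changes and little else does. GFP vector shares the transfection and culture conditions, but lacks the extra Aurora-C protein, which could compete for binding partners regardless of catalysis. K72R supplies that protein and its tag at similar expression, making it the closer control.

Would the noncatalytic effects really cancel, though? Kinase-dead Aurora-C can displace Aurora-B from INCENP and disrupt cytokinesis, producing extra centrosomes by a route the active protein might not share. Subtracting it would then understate the effect. But that would put K72R above GFP, and both sit at 5%. Hiding a substantial effect would require selective loss of affected cells that happened to restore the baseline, and nothing here suggests that.

I also wonder whether the scored populations match. Methanol can wash out free GFP more readily than an anchored fusion, so the vector cells recognized as transfected could be a brighter subset. The K72R fusion should behave much like the other fusions, however, and gives the same baseline. Even an error of a couple of points would do little to gaps of 15 and 25.

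Finally, T191D is an altered enzyme, and an aspartate substitution does not supply a known multiple of normal activity. I would therefore keep its result separate, since averaging it with wild-type would describe neither construct.

I would report wild-type minus K72R: an increase of 15 percentage points, from 5% to 20%, or fourfold, in transfected cells with more than two centrosomes at 96 hours. Alongside it, give 25 points, or sixfold, for T191D, with intervals based on the three runs. The agreement between controls supports attributing these increases to excess kinase activity, whether the extra centrosomes arise through overduplication or failed division.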